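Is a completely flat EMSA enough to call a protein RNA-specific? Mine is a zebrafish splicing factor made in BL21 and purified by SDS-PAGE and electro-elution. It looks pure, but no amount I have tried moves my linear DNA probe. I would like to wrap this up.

No, because RNA from BL21 can survive that purification and keep your factor from binding DNA. Preincubate one aliquot with RNases A and T1 for 30 minutes at 37°C, mock-treat another, and titrate them side by side. Add RNase-plus-probe controls, since RNase A can bind DNA, and run both aliquots without probe. Trust a continuing negative only if the treated protein is soluble and RNA-free by gel and A260/280 (about 0.5–0.7 after cleanup). Should digestion leave RNA or cause precipitation, try anion exchange or on-column urea washing and refolding.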